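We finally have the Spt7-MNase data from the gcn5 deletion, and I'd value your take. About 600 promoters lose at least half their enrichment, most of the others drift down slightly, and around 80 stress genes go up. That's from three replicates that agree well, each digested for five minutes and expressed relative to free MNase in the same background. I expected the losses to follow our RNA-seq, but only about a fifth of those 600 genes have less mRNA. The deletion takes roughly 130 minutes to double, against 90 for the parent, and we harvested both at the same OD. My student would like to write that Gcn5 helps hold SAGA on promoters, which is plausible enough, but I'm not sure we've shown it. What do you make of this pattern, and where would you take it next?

I don't think you've shown it yet. The pattern could reflect slow growth or a shifted free MNase control as much as a retention defect. Slow-growing yeast induce stress genes and repress growth genes, and matching OD doesn't match growth rate. The poor RNA overlap settles little, since occupancy needn't limit transcription and slower decay buffers mRNA in SAGA mutants.

I would proceed in this order:

1. Compare your changes with the environmental stress response. Losses concentrated at ribosomal protein and ribosome biogenesis genes would favor a growth effect.
2. Inspect fusion and free MNase signals separately, and blot free MNase. The deletion could alter its expression or chromatin accessibility, and a higher denominator mimics lost binding. If the control differs, divide each gene's signal in the 500 bp upstream by that in the 500 bp centered on its transcription end site, within each library. This assumes those ends stay accessible and unbound. Free MNase, scored separately, should give low, similar ratios in both strains. The slight general drift is hard to interpret without a spike-in.
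3. Check full-length Spt7-MNase by western in both strains, because the C-terminal processing that produces SLIK would remove a C-terminal tag.
4. Deplete Gcn5 with an auxin degron for 30 to 60 minutes, then repeat ChEC with a spike-in, matched controls and an additional shorter digest. Loss before growth slows is your best evidence, ideally alongside nascent RNA. If a degron is impractical, map an unrelated, equally slow mutant.
5. If the loss holds, compare catalytic and bromodomain mutants to separate making acetyl marks from binding them.

If the losses survive step 2, your student can write that "deleting GCN5 reduces relative Spt7 enrichment at about 600 promoters."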